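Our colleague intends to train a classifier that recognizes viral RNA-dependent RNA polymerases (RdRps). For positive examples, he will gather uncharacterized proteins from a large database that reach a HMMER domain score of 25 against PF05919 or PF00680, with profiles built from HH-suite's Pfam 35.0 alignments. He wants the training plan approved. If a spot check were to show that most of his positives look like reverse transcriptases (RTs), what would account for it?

An RT-like majority is the established behavior of this search, which can yield around ten times as many supposed viral proteins as it should. A classifier trained on them would learn to call RTs viral, and a test set drawn from the same hits would reward the error.

Both alignments mix RT-like members with true RdRps. That is probably the source, but RTs are also plentiful and remotely related to RdRps, so even clean profiles might admit them at 25.

The labels therefore need attention before the model does. He should compute a tree from each alignment, pick out the RdRp group by its named polymerases and the RT group by its maturases and group II intron proteins, and make a profile of each. Every proposed positive must then score higher against RdRp than against RT. This is an existing practice, though it has not been weighed against a stricter threshold. Strong BLAST matches to RT and RT-like PalmScan cores should also disqualify a sequence.

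I recommend rebuilding the positive set from the surviving candidates before training begins.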